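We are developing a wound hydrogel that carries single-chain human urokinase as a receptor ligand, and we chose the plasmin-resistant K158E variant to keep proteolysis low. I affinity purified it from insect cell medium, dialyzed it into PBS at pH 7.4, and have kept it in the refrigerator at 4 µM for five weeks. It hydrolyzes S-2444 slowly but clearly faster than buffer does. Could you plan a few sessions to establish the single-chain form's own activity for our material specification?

A slow rate like yours is the sum of whatever the zymogen does and the activity of any two-chain enzyme in the tube. Although K158E resists plasmin, urokinase itself appears to cut after Glu158. Weeks at 4 °C can activate a percent or two, swamping an intrinsic activity of a few tenths of a percent. Repeating assays on this stock would not separate the two.

1. Make a new batch. Directly after dialysis, store it in PBS, pH 7.4, with 10 mM benzamidine, a reversible inhibitor.
2. On each assay day, concentrate an aliquot if needed while it is still inhibited. Then run size exclusion into inhibitor-free buffer, since residual benzamidine lowers rates.
3. Assay at once with 100 nM protein and 50 µM S-2444 at 37 °C, beside a blank and a two-chain standard. Discard leftovers.
4. Run gels every session, because the column cannot remove full-length two-chain enzyme. Reduced bands near 36 and 24 kDa indicate activation. Nonreduced bands near 38 and 20 kDa indicate cleavage at Lys135/Lys136, which does not itself activate.
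5. Calculate the apparent active fraction, f = v / [kcat × E × S / (KM + S)], from the blank-corrected rate v, total enzyme concentration E and substrate concentration S. Use your standard's constants, expecting about 8.5 per second and 44 µM.
6. Plot f against storage time, beginning with fresh protein. Replace the batch if f rises beyond replicate error, even with clean gels. If fresh protein matches the blank, specify an upper limit.

The evidence for mutant activation is limited. To check it, purify a catalytic serine-to-alanine mutant identically and store it beside your protein, both uninhibited. It should stay intact unless a foreign protease is present. Month-long protection by benzamidine is also unproven, so keep updating your plot.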